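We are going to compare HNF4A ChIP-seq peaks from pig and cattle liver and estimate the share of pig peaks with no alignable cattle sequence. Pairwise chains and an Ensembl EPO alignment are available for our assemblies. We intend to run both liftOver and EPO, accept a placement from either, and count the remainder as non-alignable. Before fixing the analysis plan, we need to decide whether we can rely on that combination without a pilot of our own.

No, the plan will include a pilot. The two sources can miss different peaks, so requiring both to fail is more cautious than trusting liftOver alone. However, neither the gain for pig and cattle nor the accuracy of the added placements is known.

We will run liftOver with minMatch at 0.1, then query a few hundred failures and some successes against EPO, requiring 10% of bases aligned in both sources. If many failures map between matching flanking genes and shared placements agree, we will keep the combination. If few map, we will keep liftOver alone. If placements conflict or break gene order, we will first tighten the cutoff and inspect them again.

If the combination passes, the full analysis will accept any peak placed by liftOver or having at least one base aligned to a cattle base in EPO, unless the pilot required a stricter cutoff. For N peaks, with A placed by liftOver, B by EPO and C by both, we will report the non-alignable share as 1 − (A + B − C)/N.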